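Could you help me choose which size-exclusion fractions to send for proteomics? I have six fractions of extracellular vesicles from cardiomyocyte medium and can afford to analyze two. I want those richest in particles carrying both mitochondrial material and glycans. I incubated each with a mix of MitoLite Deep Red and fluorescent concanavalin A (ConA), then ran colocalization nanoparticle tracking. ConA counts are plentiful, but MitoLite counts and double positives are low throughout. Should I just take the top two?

Hold off on ranking them. Although these dyes have different targets, incubating them together can almost eliminate MitoLite detection, and the double positives go with it. You may be ranking noise. Restain with MitoLite first.

1. Titrate each dye alone to a concentration that avoids saturation and gives no particles in a dye-only blank.
2. Split one fraction into unstained, MitoLite-only, ConA-only, simultaneous and sequential aliquots. Match volumes, dye concentrations and each dye's exposure time as closely as possible.
3. For the sequential aliquot, add 1 µL of MitoLite working solution to 10 µL of vesicles at about 1 × 10¹⁰ particles/mL in PBS. Incubate in the dark at room temperature. One hour is a starting guess.
4. Without washing, add 1 µL of ConA working solution and continue to about two hours in total. Dilute to 1 mL with PBS and read scatter and both fluorescence channels.
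5. For each channel, divide fluorescent concentration by scatter concentration. Divide this positive fraction by its single-stain counterpart to obtain retention. Up to about a third of MitoLite positives may still be missing. If the loss exceeds replicate variation, lengthen the first incubation or reduce ConA.
6. Compare scatter sizes and counts with the unstained aliquot to detect aggregation.
7. Treat another stained aliquot with 0.5% NP-40 for 30 minutes before dilution. Colocalization should disappear. Much of the ConA signal may survive, so ConA alone does not identify a vesicle. Nor does it establish endoplasmic reticulum origin.
8. Stain all six fractions sequentially and rank them by double positives per scatter particle. Also report double positives relative to each fluorescence channel, since those denominators can differ severalfold.

The mechanism is unproven and the evidence covers few vesicle sources, so confirm retention in your own material before spending the proteomics budget.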